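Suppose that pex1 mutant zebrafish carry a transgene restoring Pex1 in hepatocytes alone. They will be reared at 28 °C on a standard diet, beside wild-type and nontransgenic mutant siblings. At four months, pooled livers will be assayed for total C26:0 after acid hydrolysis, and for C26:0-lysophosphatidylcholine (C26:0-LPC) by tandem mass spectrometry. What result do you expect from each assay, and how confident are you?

Model answer: The two assays name the same fatty acid but sample different pools. Hydrolysis sums a chain over all the molecules carrying it, whereas an intact species reflects its own formation, import and clearance. A total can therefore recover while a small component stays put.

Here C26:0-LPC is the small component. Predicting that both readings will normalize risks overstating its response, and then mistaking a high value for a defective transgene.

Pool sizes alone cannot say which lipid will lag. It is known, however, that after liver correction in Pex1 mutant mice, total hepatic C26:0 approaches normal while C26:0-LPC can remain at untreated levels for months, even within the liver. The cause is unknown. I would thus expect total C26:0 to fall, and suspect little change in C26:0-LPC, though one mouse model cannot settle the matter for fish.

To find out, I would split each homogenate between the assays and calculate rescue separately as (untreated − treated) / (untreated − wild type), with confidence intervals. If total C26:0 and sibling liver histology recover, unchanged C26:0-LPC would not show that the transgene failed.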